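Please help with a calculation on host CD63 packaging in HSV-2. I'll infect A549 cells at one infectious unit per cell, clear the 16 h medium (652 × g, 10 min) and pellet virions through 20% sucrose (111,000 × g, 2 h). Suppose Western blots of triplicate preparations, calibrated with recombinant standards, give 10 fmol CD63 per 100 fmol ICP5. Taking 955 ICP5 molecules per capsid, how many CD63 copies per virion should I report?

Let's put the arithmetic on the board first. We have 0.1 CD63 molecules per ICP5, and multiplying by 955 gives about 96 per capsid. To call that copies per virion, we need nearly all the CD63 in the pellet to belong to virions.

So what else comes down? A549 cells release CD63-rich extracellular vesicles, and a 652 × g spin removes cells while leaving vesicles and much fine debris. The cushion has a density of about 1.08 g/ml, against roughly 1.10 to 1.19 for these vesicles. If we take a 100 nm vesicle at 1.13 g/ml, we estimate that it moves a few centimetres per hour through the cushion at 111,000 × g. Two hours will therefore pellet many of them alongside the virus. Capsid-free viral light particles will come too, adding membrane without adding ICP5.

Now we compare amounts. Our 100 fmol of ICP5 represents about 63 million capsids, and 10 fmol of CD63 is about six billion molecules. If we allow, roughly, 10 to 100 CD63 copies per vesicle, just one to ten vesicles per capsid would supply the entire signal. Cells can release hundreds to thousands of vesicles each over 16 hours, comparable to their likely output of viral particles. We could therefore get this result even if virions carried no CD63, and calibration and triplicates would not reveal it.

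We should report about 96 CD63 molecules per capsid equivalent in the crude pellet, and give no per-virion copy number, since the true value could be far lower or zero. To test packaging, we would separate the material on an iodixanol gradient and follow CD63, ICP5 and infectivity across fractions, then use CD63 immunogold electron microscopy to see whether capsid-containing particles are labelled. A matched mock pellet helps, but we cannot simply subtract it, because infection changes vesicle release.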